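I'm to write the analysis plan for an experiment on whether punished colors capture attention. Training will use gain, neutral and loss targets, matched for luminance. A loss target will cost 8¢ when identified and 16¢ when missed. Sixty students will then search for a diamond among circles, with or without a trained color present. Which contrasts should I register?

Brightness is the customary objection, but the luminances are matched.

Before choosing contrasts, I notice that our punishment is halved by performing well. An action that reduces harm tends to be learned as worth doing. Identifying this color is worth 8¢, so even a convincing loss effect would probably reflect reinforcement, and no contrast could assign it to punishment.

The registration must therefore change training. Errors and timeouts will score zero throughout, while correct loss responses lose 10¢ on 80% of trials and win it on 20%, opposite to gain. Participants generally go on responding under these rules. Always presenting the color with the lowest correct count will remove the remaining gap in successful selections.

Then I'll confirm gain capture against trained neutral, compare gain with loss, and assess loss against neutral with a Bayes factor. I'll also test whether capture interacts with mentioning color when asked about earnings. Finding neither loss capture nor an interaction would weaken deliberate withholding as an explanation, without excluding it.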